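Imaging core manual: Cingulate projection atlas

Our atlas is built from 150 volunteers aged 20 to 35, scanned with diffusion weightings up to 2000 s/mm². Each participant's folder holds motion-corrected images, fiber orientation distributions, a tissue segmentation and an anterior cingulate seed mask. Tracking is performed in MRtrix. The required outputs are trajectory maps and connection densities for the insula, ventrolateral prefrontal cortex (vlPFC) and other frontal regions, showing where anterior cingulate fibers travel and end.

Default tracking often misses the insular and vlPFC routes. They cross the cingulum, forceps minor and anterior thalamic radiation, whose strong anterior–posterior signals divert streamlines despite anatomical constraints. Step 5 addresses this directly.

1. Obtain an unmodified baseline. Continue only if the lateral routes are scarce and the intervening orientations are mainly anterior–posterior, since otherwise the correction is not indicated.
2. Delimit the crossing on the template to keep the change local. In the coronal slice through the cingulate sulcus's anterior tip, draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Raise a square on it, extend this equally forward and backward into a cube, and retain white matter.
3. Register voxels and orientations across volunteers, and sample a few hundred shared directions. Leave out the gray–white boundary, where misalignment corrupts variability estimates.
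4. Compute SD(v,d), the across-volunteer standard deviation of amplitude for voxel v and direction d, to measure consistency.
5. Apply F′(v,d) = F(v,d) / SD(v,d) inside each native-space region. Faint but reproducible orientations can then compete with the large bundles.
6. Floor near-zero deviations to prevent extreme weights, and restore each voxel's original total to keep cutoffs meaningful. Both precautions are untested. Refit spherical harmonics so that MRtrix can read the result.
7. Repeat anatomically constrained tracking with the baseline settings. Take densities from probabilistic runs, but inspect paths deterministically, because probabilistic streamlines often stop in gray matter beside the narrow extreme capsule.
8. Verify a shift toward medial–lateral directions and agreement with tracer anatomy. Insular and vlPFC gains should lead, although dorsolateral connections may also rise. Even gains across targets suggest flattening.
9. Vary the floor, compare cohort halves and publish both atlases. Support is limited and lacks human ground truth, and multi-tissue deconvolution or higher b-values may change both the problem and the benefit.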